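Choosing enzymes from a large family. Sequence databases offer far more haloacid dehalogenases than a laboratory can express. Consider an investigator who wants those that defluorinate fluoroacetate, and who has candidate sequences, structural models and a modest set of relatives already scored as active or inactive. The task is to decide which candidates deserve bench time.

A compact halide pocket seems suited to fluoride, but pocket size in substrate-free simulations does not tell defluorinators from other homologs. Nor do they occupy separate clades. In at least one pair, even a matching active site is insufficient, and the C-terminus helps determine the outcome. Whole sequences are therefore a reasonable basis for prediction.

Align the confirmed positives and negatives, retaining both termini. Train a random forest of 1,000 trees with stratified 80/20 splits, tuning by 10-fold cross-validation repeated three times.

The decisive step is evaluation. Set aside whole sequence clusters, with mutants accompanying their parents, and compare the forest against ranking by the nearest assayed homolog. Then test about a dozen diverse high and low scorers with positive and negative controls. Failure to beat the baseline, or hits turning up just as often among low scorers, should end your preference for the forest. As starting thresholds, favor varied candidates above about 0.8 probability and include only a few at or below 0.5.

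For the assay, wash expressing cells twice with 2 mL of 20 mM HEPES, pH 8, because phosphate above 100 µM interferes. Resuspend in 1 mL and incubate with 1 mM fluoroacetate for 24 hours at 37 °C. Combine 200 µL of supernatant with 40 µL of fresh reagent containing 7.8 M HCl, 400 µM xylenol orange and 250 µM zirconium. Read within 15 minutes against standards prepared in negative-control supernatant. An A480/A540 ratio above 1.8 means over 100 µM fluoride, and one below 1.2 means under 10 µM.

In parallel, measure chloride release from 30 mM chloroacetate to tell inactive proteins from enzymes that only dechlorinate. Verify hits with purified protein and ion chromatography. Activity on trifluoroacetate needs its own assay, and a new substrate or family needs a new evaluation.

Adopt the ranking that survives these tests. With few labels or no successful predictor, choose for sequence diversity.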